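A failed repair can be misread as proof that a bacterial small RNA doesn't pair with its messenger. If the mutated bases normally contact two sites, however, a matching change at one site mends only half the damage.

In yeast, stripping lysines from GFP should spare ribosome-stalled chains from destruction and reveal their aggregation. It also lowers GFP's abundance, possibly by misfolding it, and aggregates go undetected in plain extracts.

Each edit damages something uncounted.

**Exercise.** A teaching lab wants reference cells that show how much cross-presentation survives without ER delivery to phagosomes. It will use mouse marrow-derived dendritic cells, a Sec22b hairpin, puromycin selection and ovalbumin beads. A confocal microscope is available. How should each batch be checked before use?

**Solution.** This reference also assumes a single defect, but removing a shared component can disable several processes. Sec22b depletion corresponds to the edits, and storage endosomes to the uncounted damage. Here the error would inflate ER delivery's importance, whereas the parallels conceal real effects.

Endosomes bearing IRAP and syntaxin 6 can almost vanish after this knockdown while ER and lysosome markers look normal. IRAP deficiency itself speeds phagosome maturation and weakens cross-presentation, so it could lower the reference value.

Stain each batch for Sec22b, IRAP and syntaxin 6, with LAMP1 as a control. Image beside non-targeting cells at identical settings, and plot both markers against residual Sec22b per cell. If they decline with it, don't label that batch selectively deficient in ER delivery.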